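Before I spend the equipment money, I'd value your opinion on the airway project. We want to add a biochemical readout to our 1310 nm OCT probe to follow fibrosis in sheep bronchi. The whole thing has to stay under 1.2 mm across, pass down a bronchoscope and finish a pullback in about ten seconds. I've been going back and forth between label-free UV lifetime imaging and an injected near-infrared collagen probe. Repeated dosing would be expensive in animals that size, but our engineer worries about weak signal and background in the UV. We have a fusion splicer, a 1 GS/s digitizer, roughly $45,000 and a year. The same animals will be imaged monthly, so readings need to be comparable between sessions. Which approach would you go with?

I'd choose UV lifetime imaging, because lifetimes tolerate changing probe distance and avoid monthly dosing variability. It samples only about 200 µm deep and also sees elastin, so validate first.

1. Borrow a 355 nm laser and compare fresh normal and fibrotic bronchi against picrosirius red histology.
2. Allow roughly $15,000 for a subnanosecond, 10 kHz laser, $8,000 for detection at 390 and 450 nm, and $15,000 for probes and rotary coupling, your biggest engineering risk.
3. Send UV through a double-clad fiber's pure silica inner cladding to a fused ball lens, since GRIN lenses and glue can fluoresce. The germanium core glows mainly at the launch end, so 1.6 m or more of fiber should delay the tissue signal enough to gate that burst out. Confirm with a saline blank. If background still dominates, add a separate high-OH fiber.
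4. Record background and a lifetime standard every session at fixed gain.

Choose near-infrared if the pilot shows poor contrast or deeper fibrosis.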